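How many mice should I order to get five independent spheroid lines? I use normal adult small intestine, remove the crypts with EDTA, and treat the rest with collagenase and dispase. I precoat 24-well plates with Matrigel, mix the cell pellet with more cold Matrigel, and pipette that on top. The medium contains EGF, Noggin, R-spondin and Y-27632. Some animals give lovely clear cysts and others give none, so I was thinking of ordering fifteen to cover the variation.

Fix the seeding before ordering fifteen, because most of those blanks are probably avoidable. Your cells are trapped in the upper gel as it sets, so despite the coating, they are effectively in a dome. Expect that to fail for about two animals in three. They need to land on set gel from liquid and attach before being covered. Y-27632 does not substitute for this.

Keep your coating, at about 150–200 µL set at 37°C. Rinse the digest twice with basal medium (Advanced DMEM/F12 plus antimicrobials) supplemented with 2 mM EDTA, and twice with 10% serum in DPBS. Use five-minute, room-temperature spins at 300 × g.

Now comes the real change. **Suspend the pellet in liquid EGF/Noggin/R-spondin medium, put roughly 250 µL on each coating, and incubate for sixty minutes at 37°C in 5% CO2.** Ease off the fluid and unattached debris, then seal the adherent cells under 100–150 µL Matrigel.

When the top layer has gelled, feed with 500 µL of the same medium plus 10 µM Y-27632. Replace this with plain basal medium after 48 hours and change it every second day, as the cysts tend to go dark and shrink if left in growth factors. They should be visible at about six days. Passage while they are swollen and still transparent, using normal domes every four to six days from then on. Count a line as established when it grows without added factors after the mesenchyme has disappeared.

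With this change, five lines should take little more than five mice. Spreading may act as an injury signal, although that is speculation, and the benefit has not been widely replicated. Begin with two or three animals, giving half of each digest your old treatment, and use the counts to decide how many wells you need. If a mouse still yields nothing, examine the attachment stage first.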